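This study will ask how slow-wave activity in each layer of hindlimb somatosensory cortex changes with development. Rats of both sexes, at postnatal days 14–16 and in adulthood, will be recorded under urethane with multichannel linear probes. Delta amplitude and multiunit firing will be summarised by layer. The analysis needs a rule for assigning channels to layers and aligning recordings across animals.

Channels will be assigned using a separate anatomical calibration for each age. Delta waves reverse at about 400 µm in adults, within layers II–III, and at about 750–900 µm in juveniles, within IV–V. Aligning all animals on the reversal would therefore pair adult superficial channels with juvenile middle-layer channels. Searching at the adult depth would miss the juvenile reversal by 350–500 µm, and scaling that depth down would enlarge the miss.

1. Before the main recordings, we will calibrate two or three animals per age, in the same area and anaesthetic state. Probes will be dye-coated, span the cortex and be referenced to a neck wire.

2. We will record the position of the pia on the probe and express every contact as a depth below it.

3. We will filter for delta, average the dominant waves using common event times across channels, and find where their sign changes. A gradual change will be reported as an interval.

4. We will recover each track in stained sections. Distances will be corrected for shrinkage by multiplying by the known insertion depth divided by the track length in the section.

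5. For each age, we will tabulate the layer containing the reversal and its distance from each layer boundary. Subsequent animals will be labelled from their own age's table.

6. Where the reversal is indistinct, we will filter at 20–80 Hz, run independent component analysis, and use the main upper-layer gamma component as a guide, since its depth profile is nearly the same at both ages. Histology will settle doubtful assignments.

7. We will not define layer V by the delta maximum. The main juvenile component is most negative in VI, and raw power lacks a clear peak at days 14–15.

Age comparisons will then be made between anatomically matched layers, with reversal depth reported as a separate outcome.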